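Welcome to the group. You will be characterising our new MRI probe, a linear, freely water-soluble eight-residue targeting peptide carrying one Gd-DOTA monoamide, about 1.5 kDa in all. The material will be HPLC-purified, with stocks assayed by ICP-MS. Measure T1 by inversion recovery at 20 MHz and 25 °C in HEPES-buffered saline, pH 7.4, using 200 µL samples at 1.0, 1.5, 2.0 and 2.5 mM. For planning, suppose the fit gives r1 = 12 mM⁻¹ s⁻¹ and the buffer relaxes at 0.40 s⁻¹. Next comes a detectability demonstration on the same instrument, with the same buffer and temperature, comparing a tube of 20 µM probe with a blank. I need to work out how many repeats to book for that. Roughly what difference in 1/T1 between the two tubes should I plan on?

The direct calculation is 12 × 0.020 = 0.24 s⁻¹, but it carries a slope measured at 1.0 to 2.5 mM down to a concentration at least fifty times lower. That requires the probe to be the same species in both ranges.

The relaxivity itself gives reason for doubt. A Gd-DOTA monoamide has one inner-sphere water, exchanging fairly slowly, and on a flexible 1.5 kDa peptide it would typically give about 6 to 8 mM⁻¹ s⁻¹ under these conditions. Free gadolinium is a poor explanation for 12, since the material is purified and a small contamination could not add that much. ICP-MS makes a large concentration error unlikely, and the buffer contains no protein to bind the probe. Adsorption to the tube could reduce the dilute signal, but would not explain the high slope.

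Slower tumbling would explain it. An unusually rigid monomer is possible, but reversible self-association at millimolar concentration seems more likely, and free solubility does not exclude small oligomers. Nor would a good straight line, because the associated fraction may change little over a 2.5-fold range. The calibration could therefore look excellent while describing assemblies that largely dissociate at 20 µM.

Assuming a typical monomer value of 7 mM⁻¹ s⁻¹, the difference would be 0.14 s⁻¹, or about 0.54 against 0.40 s⁻¹. At fixed noise, the repeats needed scale with the inverse square of the difference, so this takes about three times as many as 0.24 s⁻¹ would.

Plan on about 0.14 s⁻¹, with a plausible range of 0.12 to 0.16. Confidence is moderate, since association is inferred and the monomer value is assumed. During the calibration session, add one tube at 50 µM and compare its buffer-subtracted rate per millimolar with the fitted slope, releasing the extra booking if it still gives 12.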